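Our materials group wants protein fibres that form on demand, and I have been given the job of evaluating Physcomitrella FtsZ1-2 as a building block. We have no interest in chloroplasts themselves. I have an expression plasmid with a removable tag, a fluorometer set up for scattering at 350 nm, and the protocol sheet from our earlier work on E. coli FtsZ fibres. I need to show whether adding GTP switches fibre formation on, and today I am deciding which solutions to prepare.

I should assemble the tag-free protein in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, adjusted with KOH because sodium inhibits it. Our E. coli sheet will not transfer, since this moss protein clumps at neutral pH or higher salt, and clumps scatter too. Even lysis needs pH 9.5. I will trigger 7.5 µM protein with 5 mM GTP at 25 °C. The evidence behind these conditions is thin, so I will start small and check by electron microscopy that fibres appear only with GTP.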